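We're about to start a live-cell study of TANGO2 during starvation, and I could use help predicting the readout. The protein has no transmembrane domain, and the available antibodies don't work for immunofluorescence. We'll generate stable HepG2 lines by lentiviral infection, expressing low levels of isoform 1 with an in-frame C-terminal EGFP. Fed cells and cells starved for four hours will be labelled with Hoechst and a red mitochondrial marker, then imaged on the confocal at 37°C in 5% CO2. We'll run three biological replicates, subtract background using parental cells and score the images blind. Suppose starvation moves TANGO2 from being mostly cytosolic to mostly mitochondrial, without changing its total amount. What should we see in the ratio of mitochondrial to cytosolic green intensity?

In fed cells, a mostly cytosolic protein will give a diffuse green signal. Mitochondria are close to the resolution limit of the confocal, so pixels inside the red mask also collect light from the surrounding cytosol. The starting ratio of mean intensities should therefore be roughly 1, or somewhat higher if a little TANGO2 is already bound.

When the protein relocates with its total amount unchanged, the mitochondrial signal rises and the cytosolic signal falls. Both changes push the ratio the same way. Mitochondria also occupy a minority of the cytoplasmic volume, so moving most of the protein there concentrates it considerably, although optical blur will make the measured enrichment smaller than the true one.

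You might wonder whether starvation could change EGFP brightness, for example through a shift in cytosolic pH. Any such shift should be modest, and a change affecting both pools cancels in a ratio taken within each cell. It would be far too small to hide a move of most of the protein. Differences in expression between cells cancel in the same way, and your parental subtraction deals with autofluorescence, which matters at low expression.

You should see a clear increase in the mitochondrial to cytosolic green ratio after four hours of starvation, from around 1 to well above 1, with the diffuse green fading and a network appearing that matches the red marker.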